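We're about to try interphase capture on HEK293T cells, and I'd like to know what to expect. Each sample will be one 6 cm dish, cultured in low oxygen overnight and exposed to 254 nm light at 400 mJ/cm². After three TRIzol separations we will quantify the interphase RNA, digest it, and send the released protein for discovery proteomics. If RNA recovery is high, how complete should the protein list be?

Notice that you would be checking one component of a complex and analysing another. A long molecule with many partners can be caught through just a few of them. Its yield can therefore approach the maximum while the yield of any particular partner stays low.

That is probably what happens with UV. Each transcript collects enough links to settle at the interphase, but most of the proteins that were on it have none and leave in the phenol. Expect a reassuring RNA reading and, from one small dish, a thin list biased towards abundant or readily crosslinked proteins. You could mistake it for the full repertoire in low oxygen.

You will recover much more protein with mild formaldehyde. Cover the cells with 0.1% in PBS for 10 minutes at room temperature, quench with 125 mM glycine for 5 minutes, and separate as planned. At this dose capture remains RNase-dependent and excludes histone H3 and actin, although the evidence for purity rests on a small marker panel. Measure your own gain by blotting equal fractions of formaldehyde, UV, uncrosslinked and no-RNase preparations for hnRNP C and SRSF1. Then run the survey with formaldehyde, and return to UV when you need to show that a hit binds directly.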